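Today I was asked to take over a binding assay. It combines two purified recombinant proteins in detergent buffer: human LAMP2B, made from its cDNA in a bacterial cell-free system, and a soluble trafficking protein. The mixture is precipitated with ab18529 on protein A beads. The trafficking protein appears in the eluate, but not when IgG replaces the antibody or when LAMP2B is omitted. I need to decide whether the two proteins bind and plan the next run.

Most people would compare the complete reaction with the controls, conclude that the proteins bind, and set up a titration. Is there any reason for me to do otherwise?

I know that ab18529 can mislead in cell lysates, where it can collect a good deal of LAMP2A along with LAMP2B. Proteins associated with LAMP2A, including CD63 and Alix, can then pass for weak LAMP2B partners. With a lysate, I would want a LAMP2A blot of the eluate and a repeat in cells lacking that isoform.

But these tubes contain purified components, and the only LAMP2 was made from a LAMP2B cDNA in a bacterial extract. LAMP2A was never present, so I can take the ordinary reading. The omission control already shows that the antibody and beads do not recover the trafficking protein by themselves.

I will record that the two proteins bind under these conditions. Next I will hold LAMP2B constant, vary the trafficking protein, keep both controls and quantify unsaturated bands. Whether they also meet inside cells is a separate question.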